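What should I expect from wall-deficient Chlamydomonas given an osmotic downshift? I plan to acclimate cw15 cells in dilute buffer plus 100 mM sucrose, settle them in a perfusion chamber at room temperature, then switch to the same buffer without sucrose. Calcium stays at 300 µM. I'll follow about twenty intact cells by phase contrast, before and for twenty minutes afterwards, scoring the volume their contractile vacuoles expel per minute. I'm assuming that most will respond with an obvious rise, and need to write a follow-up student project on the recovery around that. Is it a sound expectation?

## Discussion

The contractile vacuoles have to export whatever water enters, and entry depends on the osmotic difference across the plasma membrane. Dilute buffer with 100 mM sucrose should still be somewhat hypotonic to Chlamydomonas cytoplasm, so I expect slow but visible pumping at baseline. Removing the sucrose adds roughly 100 milliosmoles per litre to that gradient, which is a large proportional increase.

Would lacking a wall change the response? These cells can't lean on a wall to resist swelling, but cw15 grows routinely in dilute media without osmotic support, using its vacuoles. A few fragile cells may be lost during perfusion, though I wouldn't expect widespread lysis from this step.

Next I wonder whether the switch changes anything besides osmolarity. Moving cells into plain water would also remove calcium and other ions, which could disturb vacuole function, but you keep the buffer and 300 µM calcium constant. Sucrose is not a useful carbon source for Chlamydomonas, so its removal isn't a starvation signal. The refractive index shifts only slightly, and each cell serves as its own reference.

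The measurement also suits the question. Cells can raise output through larger vacuoles, faster cycles or both, so frequency alone could miss a response, whereas volume per minute captures either. Diameter estimates are noisy for such small structures, but twenty minutes provides many cycles per cell, and twenty cells should reveal a change of this size. The initial response uses existing machinery, so it shouldn't have to wait for new gene expression.

I think your expectation is sound, and it is very likely that most intact cells will show a clear rise within minutes. Write the student project around it, with recovery meaning that cell volume stabilises while pumping stays above its old baseline for as long as the medium remains dilute.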